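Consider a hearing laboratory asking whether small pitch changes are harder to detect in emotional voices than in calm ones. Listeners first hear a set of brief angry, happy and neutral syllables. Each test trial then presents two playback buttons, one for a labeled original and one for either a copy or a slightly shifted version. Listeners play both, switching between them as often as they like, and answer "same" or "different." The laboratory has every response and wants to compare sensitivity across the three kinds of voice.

Before scoring a rejection as a success, ask how the listener could have reached it. In a memory test, an altered item appears alone and must bring its original to mind. It may be rejected because a change was noticed or because the original was never retrieved. Categories that differ in ease of retrieval can then be ranked wrongly, and the remedy is to offer a "similar" response and score it separately.

In this experiment, the original is supplied on every trial and can be replayed at will. Nobody has to retrieve it from the earlier set. Two responses are sufficient, and the usual signal detection analysis applies.

1. For each listener and voice category, count "different" answers to shifted pairs as hits and "different" answers to identical pairs as false alarms.
2. Convert the counts to rates. To avoid rates of zero or one, add 0.5 to every count and 1 to every trial total.
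3. Obtain d′ from the two rates using a same–different model, and state which decision rule you assumed. The differencing rule is a common choice when the original varies from trial to trial.
4. Report false-alarm rates and response bias alongside sensitivity, since listeners may be readier to answer "different" to some voices.
5. Compare d′ across categories with a repeated-measures analysis, and give the planned contrasts with confidence intervals.

The ordinary stimulus checks still matter. Confirm that the pitch shifts are equal in semitones across categories, that loudness and duration are comparable, and that performance is away from both chance and ceiling. Angry voices may also be more arousing than happy ones, so obtain independent ratings before attributing a difference to pleasantness.

The result describes how well listeners hear a change with the reference at hand. How precisely they remember those voices later is a question for another experiment.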